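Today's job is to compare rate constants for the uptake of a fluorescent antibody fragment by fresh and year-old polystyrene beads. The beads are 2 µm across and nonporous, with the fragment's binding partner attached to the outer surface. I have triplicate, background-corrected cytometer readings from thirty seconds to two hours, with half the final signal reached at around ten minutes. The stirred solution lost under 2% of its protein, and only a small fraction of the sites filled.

Before choosing an equation, I should ask where the solute goes. Small organics and metals can diffuse into plastic, and while the internal diffusion layer develops, they enter unusually fast. An exponential through zero then overstates k and can even invert a comparison.

Here, though, the solute is a protein binding to the outside of a nonporous bead. It cannot enter the polystyrene, so there is no internal diffusion layer to develop. The layer in the water around such a small bead settles in well under a second, long before my first reading. With nearly constant protein concentration, simple reversible binding should give one exponential starting at zero. I'll use the ordinary fit.

1. I'll plot each replicate's signal, q, against time and confirm that it has levelled off, because k and the plateau qe are hard to separate otherwise.

2. I'll fit q = qe[1 − exp(−kt)] to each replicate by nonlinear least squares on the untransformed readings. The last few points give my starting qe, and ln 2 divided by ten minutes gives a starting k of about 0.07 per minute.

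3. I'll plot residuals against time, as I would for any fit, to catch drift or a faulty background correction. I'll also confirm that different starting guesses lead to the same answer.

4. I'll average k for each batch and calculate the ratio of old to fresh, with a confidence interval based on the replicates. If that interval includes one, I'll say that these measurements do not resolve a difference.

5. I'll compare qe separately, since storage might reduce the number of working sites without changing how quickly they equilibrate.

My report will give k as the observed constant for the approach to equilibrium, along with the protein concentration, the temperature and the fitted curves.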